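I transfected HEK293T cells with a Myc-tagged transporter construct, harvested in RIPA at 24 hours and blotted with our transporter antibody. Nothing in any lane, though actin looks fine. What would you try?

If you boiled the samples, my first bet is aggregation. Multipass membrane proteins often clump when heated and stay in the well while actin runs normally. Take unboiled lysate, warm it in sample buffer with 50 mM DTT at 37°C for 20 to 30 minutes, and run 20 to 30 µg beside a boiled aliquot and untransfected lysate.

Probe a duplicate with anti-Myc, ideally including a known Myc-tagged control, because the transporter antibody is the next suspect. A Myc band alone points to that antibody, so check that it recognises your species and works on denatured protein. Check its immunogen too. If that's a short peptide from the end you tagged, the fusion may have destroyed the epitope, even for a polyclonal on a denaturing blot. In that case, use anti-Myc or an antibody to another region. Image the whole membrane, since transporters often run below their predicted size or as higher glycosylated smears.

Poor extraction comes next. Resuspend the RIPA pellet in 2% SDS sample buffer, sonicate, and load it on the same gel. If the protein is there, lyse directly in SDS from now on.

If everything is still blank, check expression by staining fixed, permeabilised cells for Myc, with a GFP transfection alongside. Little GFP means the transfection needs fixing, starting with fresh reagent and cells at about 70% confluence. Good GFP without Myc means you should sequence the plasmid, checking the promoter, start codon and tag frame. If that's correct, harvest at 48 hours and load a crude membrane fraction to enrich the protein.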